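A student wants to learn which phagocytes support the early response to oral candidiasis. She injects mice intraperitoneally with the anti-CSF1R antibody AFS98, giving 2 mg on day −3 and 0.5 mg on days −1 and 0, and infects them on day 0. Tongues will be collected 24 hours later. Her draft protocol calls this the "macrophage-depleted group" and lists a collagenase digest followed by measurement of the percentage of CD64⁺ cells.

**Question 1. Which cells should she expect to lose?**

She should expect to lose most Langerin⁺ dendritic cells (DCs). Although CSF1R blockade clears macrophages in many organs, this short course leaves the tongue's Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells at roughly infected-control numbers. Monocytes and neutrophils still arrive. Her group label would therefore credit any phenotype to cells that are largely still present.

**Question 2. How should she measure the depletion?**

1. She should include infected isotype controls, because infection alone lowers Langerin⁺ counts and raises Langerin⁻ counts. Uninfected groups with and without antibody will show resident loss directly.
2. To free intraepithelial cells, she should remove muscle, mince the tissue, and digest it with trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I at 37°C for 45 minutes. She should then strain and stain without a density gradient.
3. She should divide live CD45⁺CD11c⁺MHCII⁺ cells into four subsets by Langerin and CD11b. EpCAM can stand in for Langerin if she sorts live cells.
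4. She should distinguish recruited monocytes with Ly6C and CCR2, since they enter the CD11b-high Langerin⁻ gate and could hide missing residents.
5. She should calculate each count as cell events × beads added ÷ bead events, scaled to the whole digest.
6. She should judge success by Langerin⁺ cell loss relative to infected isotype controls, preferably confirmed in stained epithelial sheets.

**Question 3. Would a fall in CD64⁺ cells justify her original label?**

It would not. Tongue Langerin⁺ cells are CD64-high but express the DC factor Zbtb46, which both Langerin⁻ subsets lack. DC loss alone could thus lower her readout. F4/80 is no simple substitute, as the F4/80-high, CD11b-low Langerin⁻ subset depends on Batf3 and has an unsettled lineage.

She should name the subsets she actually finds depleted. The expected pattern has thin support, covers one schedule and time point, and excludes neither partial macrophage loss nor effects outside her gate.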